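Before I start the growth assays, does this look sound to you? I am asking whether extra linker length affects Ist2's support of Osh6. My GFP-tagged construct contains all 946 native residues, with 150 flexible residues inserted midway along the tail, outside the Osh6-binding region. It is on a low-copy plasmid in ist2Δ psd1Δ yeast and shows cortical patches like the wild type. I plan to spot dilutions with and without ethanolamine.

Yes, go ahead. Ist2 tends to mislocalize and apparently aggregate when its plasma-membrane-binding end is removed, seemingly because the disordered tail needs an anchor at each end. That is why moving Osh6 to the general ER calls for something else, such as an untested binding-region graft. Your construct retains every native residue, so both anchors remain, and a longer linker is generally tolerated in that arrangement. Experience differs between labs, so confirm the cortical pattern in the transformants you spot. Include wild-type Ist2 and empty vector, and read growth normally.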